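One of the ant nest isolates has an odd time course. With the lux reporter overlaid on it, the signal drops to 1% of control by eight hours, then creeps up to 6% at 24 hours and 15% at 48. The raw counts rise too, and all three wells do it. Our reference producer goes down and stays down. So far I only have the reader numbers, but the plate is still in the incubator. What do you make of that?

If your overlay is agar, my best bet is that reporter cells are growing at the well edge, beyond the reach of a poorly diffusing compound. Image the plate today with a long exposure, plus a white light picture.

1. A glowing rim would support that. Repeat with the reporter in broth, so the compound can spread through the well.
2. Bright pinpoints suggest resistant colonies, which can appear in all three wells if mutants are common. Streak a few on the reporter's selective medium and retest against the isolate beside the parent. A lighter inoculum should reduce them.
3. An even glow suggests the compound is decaying, the cells are adapting, or the isolate is just competing for nutrients. Recovered cells should still be sensitive, and growing the isolate longer before adding the reporter may help.

Keep the isolate as a candidate. Since nonproducers can dim the reporter too, call it a hit if the broth repeat falls to blank level at 24 to 48 hours. Freeze any resistant clones, because sequencing them can point to the target.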